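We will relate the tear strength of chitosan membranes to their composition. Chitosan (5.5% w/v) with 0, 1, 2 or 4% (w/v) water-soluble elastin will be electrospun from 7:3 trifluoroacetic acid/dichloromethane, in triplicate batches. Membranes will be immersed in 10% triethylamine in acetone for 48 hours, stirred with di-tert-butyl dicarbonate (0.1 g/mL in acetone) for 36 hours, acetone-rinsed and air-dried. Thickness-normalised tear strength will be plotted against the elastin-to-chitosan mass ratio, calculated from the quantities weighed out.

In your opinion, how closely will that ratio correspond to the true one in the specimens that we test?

The weighed quantities give elastin-to-chitosan ratios of 0, 0.18, 0.36 and 0.73. Both polymers are non-volatile and leave the needle in the same solution, so provided they are fully dissolved, material that misses the collector reduces yield without appreciably changing composition.

The main opportunity for selective loss is the 84 hours of treatment in acetone. Water solubility, however, does not imply acetone solubility. Acetone precipitates proteins, and it swells chitosan poorly, so the elastin stays trapped in the fibres. Triethylamine removes trifluoroacetate without making the bath a good protein solvent, and elastin has few amines through which Boc groups could alter its solubility. Some short, hydrophobic peptides might escape, but the highest loading would have to lose half its elastin to fall to the next nominal level. That is implausible without an aqueous step.

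The treatments also change membrane mass, by removing trifluoroacetate and adding about 100 g per mole of amine protected. This could noticeably change elastin's percentage of the finished membrane, but it leaves the amount of elastin per unit of original chitosan unchanged.

The calculated ratio should therefore correspond closely to the true one, probably within roughly 10%, allowing for moisture in the powders and minor extraction. The order and approximate spacing of the formulations should be preserved. It is a sound axis for these air-dried specimens, labelled as the nominal elastin-to-chitosan mass ratio.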